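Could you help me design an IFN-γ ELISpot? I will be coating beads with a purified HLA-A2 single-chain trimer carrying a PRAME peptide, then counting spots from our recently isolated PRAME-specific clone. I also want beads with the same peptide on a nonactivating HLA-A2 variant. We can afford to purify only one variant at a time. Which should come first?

Start with V152E. The standard pick, K66A, leaves a hepatitis B-specific line responsive, whereas V152E silences that line and a second, unrelated receptor. That is known for trimers on CHO cells, so both your clone and your beads need checking. Make the mutation in the PRAME trimer, and stain the beads to match its HLA-A2 density to wild type. Plate mutant, wild-type and trimer-free beads with your clone. Keep V152E if wild type gives spots and the mutant resembles trimer-free beads. If extra spots persist, move on to other helix substitutions.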